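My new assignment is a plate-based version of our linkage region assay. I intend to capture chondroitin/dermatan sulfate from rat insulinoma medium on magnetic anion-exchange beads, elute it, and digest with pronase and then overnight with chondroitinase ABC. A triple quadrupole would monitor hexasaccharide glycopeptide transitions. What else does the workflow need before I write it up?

Those beads will also capture nucleic acids, which can inhibit the lyase enough to leave mostly octasaccharides by morning. My transitions would never record them. I need to remove the nucleic acids first, using 20 mU benzonase per 20 µg of glycosaminoglycan for 2 hours at 37 °C in pH 8.0 Tris with magnesium and calcium. Heat inactivation, a brief spin and three water washes on a 10 kDa filter follow. Since longer remnants can persist anyway, I'll also add transitions covering six to fourteen sugars, sulfated and sialylated forms included.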